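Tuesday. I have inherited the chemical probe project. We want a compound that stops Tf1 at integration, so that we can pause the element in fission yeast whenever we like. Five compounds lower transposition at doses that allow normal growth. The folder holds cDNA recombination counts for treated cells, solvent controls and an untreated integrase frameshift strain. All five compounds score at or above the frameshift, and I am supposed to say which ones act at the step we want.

The usual move would be to accept anything that recombines as well as the frameshift, but that strain has lost the whole protein. My treated cells should still have it, and integrase helps cDNA recombine without doing any catalysis. A clean block ought to leave around two-thirds of normal recombination. The frameshift leaves somewhat under half, so I would be accepting compounds that lose a third of the expected signal.

What I need first, then, is a few active-site mutants, checked for normal protein and no integration. I'll grow them in solvent beside the treated liquid cultures and count recombinants per viable cell. Their mean relative to solvent-treated wild type is B, and each compound's relative value R gets reported as R/B. I'll put the cutoff for R just under B, according to the scatter. The two-thirds figure has thin support, so my own measurement takes priority.

Anything below the line may disturb expression, reverse transcription, import or recombination, perhaps along with integration. I'll also blot Gag, integrase and cDNA, and shelve compounds that cut either protein by half or more. Whatever remains is still only a candidate.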